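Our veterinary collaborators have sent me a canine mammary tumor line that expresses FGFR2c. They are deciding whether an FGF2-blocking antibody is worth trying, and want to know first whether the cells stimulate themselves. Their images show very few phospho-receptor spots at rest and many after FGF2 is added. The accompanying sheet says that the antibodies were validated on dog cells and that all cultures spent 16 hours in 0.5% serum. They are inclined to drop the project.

Retest in 10% serum before dropping anything. Their cells may have stopped making FGF2 overnight, and a response to the recombinant protein says nothing about that supply.

I will wash matched cultures and hold them for 16 hours in 10% or 0.5% serum, treating the first as my real test. Both sets then get 30 minutes of vehicle, FGF2 at 10 ng/mL, infigratinib at 300 nM, or the combination, always with heparan sulfate at 5 µg/mL. I will score spots per nucleus and stain vehicle wells from each set for FGF2.

If ligand and inhibitor-sensitive spots appear in full serum and fade together without it, the project stays alive. I would next compare the blocking antibody with control IgG, then knock down FGF2 to exclude serum as the source. If ligand survives starvation and the baseline stays empty, their negative stands.

I am extrapolating from thin evidence in human endometrial cells, and results elsewhere are mixed. Only the paired staining will show whether it applies to this dog line.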